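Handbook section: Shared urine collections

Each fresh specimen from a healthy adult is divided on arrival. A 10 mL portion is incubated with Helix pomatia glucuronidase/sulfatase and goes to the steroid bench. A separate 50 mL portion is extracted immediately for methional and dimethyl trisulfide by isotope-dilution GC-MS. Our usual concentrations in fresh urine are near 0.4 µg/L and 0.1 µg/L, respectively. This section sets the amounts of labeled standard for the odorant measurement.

1. Confirm that you have the 50 mL portion. Snail enzyme treatment can increase these odorants tenfold or more despite their lack of conjugation sites, and digests need correspondingly larger spikes. Here only the steroid portion meets the enzyme, so the usual fresh concentrations apply.
2. Multiply concentration by volume, and add 20 ng of labeled methional and 5 ng of labeled dimethyl trisulfide. These amounts put a typical specimen near 1:1. Scaling them up as for a digest would push the ratio below the curve.
3. Stir with dichloromethane for 30 minutes, then perform solvent-assisted flavor evaporation. This carries analytes and labels through the same extraction and leaves nonvolatile material behind.
4. Read the results against analyte-to-standard ratios from 1:5 to 5:1, and inspect the peaks for overlap, because small interferences matter at trace levels.
5. Repeat any specimen outside that interval with an adjusted spike, since donors naturally differ. Report the values as concentrations in untreated urine.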